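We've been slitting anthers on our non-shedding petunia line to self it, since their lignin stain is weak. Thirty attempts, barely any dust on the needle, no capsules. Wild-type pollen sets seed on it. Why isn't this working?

Your line probably makes little usable pollen, since slitting should bypass a simple opening defect. Weak staining doesn't show that anthers are stuck shut. Phloroglucinol mainly detects lignin's coniferaldehyde groups, so pale anthers may still be lignified and open normally.

Check whether untouched anthers split, and squash anthers from nearly open buds in Alexander stain, alongside wild type.

1. Few grains, or empty green ones, mean pollen development has failed, which is my bet. Cross with wild type and recover the line in the F2. If sterility persists through all progeny and backcrosses, suspect the cytoplasm.
2. Plump magenta grains suggest the pollen is too damp or immature to collect. Dry mature anthers overnight, crush them and rub them onto sticky stigmas.
3. If that also fails, try the pollen on wild type. Seed there suggests self-incompatibility, so pollinate young buds. No seed points to defective pollen, so maintain the line through heterozygotes.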